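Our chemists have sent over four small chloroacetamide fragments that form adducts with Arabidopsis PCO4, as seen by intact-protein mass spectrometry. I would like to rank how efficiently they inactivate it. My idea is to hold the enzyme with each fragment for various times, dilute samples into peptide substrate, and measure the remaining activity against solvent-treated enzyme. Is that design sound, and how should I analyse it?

Yes, keep that design. Exposing PCO4 to a candidate first can mislead when the candidate is an unreactive mimic of its peptide substrate, because the wait can boost activity enough to mask inhibition. Those mimics are best added along with substrate. Yours are small covalent fragments, and the loss of activity during the wait is exactly what you need to measure.

Incubate enzyme with several concentrations of each fragment, and sample at several times, including zero. Dilute each sample far enough into substrate to make further labelling negligible, then measure the initial rate. Divide by the rate of solvent-treated enzyme held equally long, which accounts for ordinary activity loss.

Plot the natural logarithm of that fraction against incubation time. The negative of the slope is kobs. Fit kobs = kinact × [I] / (KI + [I]), where [I] is the fragment concentration during incubation, kept well above that of the enzyme. Rank the fragments by kinact/KI. If kobs rises linearly without saturating, report that line's slope as kinact/KI and leave the individual constants undetermined.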